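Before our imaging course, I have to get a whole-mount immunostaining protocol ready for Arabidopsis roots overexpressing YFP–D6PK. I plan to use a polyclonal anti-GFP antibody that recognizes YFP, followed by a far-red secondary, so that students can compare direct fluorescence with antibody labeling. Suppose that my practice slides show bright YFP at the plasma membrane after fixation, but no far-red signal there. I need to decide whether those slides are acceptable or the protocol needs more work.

Unstained D6PK membranes ring a bell. The phospho-S310/S311 antibody leaves wild type blank there in these roots even when staining has worked, and it is validated by looking for internal signal after brefeldin A, with mock and knockout controls. That antibody, though, needs phosphate or aspartate at two particular positions.

Mine binds the fluorescent tag, regardless of the kinase's phosphorylation. Bright YFP in the fixed root tells me that its antigen is sitting at the membrane. A blank far-red channel is therefore a technical failure, and there is no reason to add a trafficking drug.

I will first confirm that the secondary matches the primary's host species and that the far-red laser and detector settings are right. Then I will check wall digestion and permeabilization, since antibodies have to get into the tissue while YFP is already there. If necessary, I will titrate a fresh aliquot of primary, keeping a no-primary slide and an untagged root for background. I will release the protocol to the class once the antibody signal follows the YFP membranes.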